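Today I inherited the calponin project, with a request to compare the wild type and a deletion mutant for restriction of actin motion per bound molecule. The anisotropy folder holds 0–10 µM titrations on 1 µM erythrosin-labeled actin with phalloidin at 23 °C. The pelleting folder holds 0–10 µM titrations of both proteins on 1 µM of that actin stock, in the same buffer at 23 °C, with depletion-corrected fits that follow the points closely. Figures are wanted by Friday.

I need a trustworthy occupancy for each anisotropy point. Fitted binding constants can mislead when they come from one actin concentration and are applied at another, sometimes for only one protein of a pair. Here both proteins were pelleted at the optical experiment's 1 µM, with matching actin, buffer and temperature, over the entire range. Nothing is being extrapolated. I can use the existing fits, and no further spins are needed.

I'll calculate v, calponin bound per protomer, at each total concentration from those fits. Each decay's initial and final anisotropies give me an angle through θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. Then I'll fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, taking θ0 from actin alone, and see whether it does clearly better than a straight line before mentioning cooperativity.

Friday's figure will show maximal restriction and approximate n separately for each protein. Their product gives the effect per molecule at low occupancy. I'll also go through the routine turbidity and interfilament FRET checks, since bundling could restrict motion too.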